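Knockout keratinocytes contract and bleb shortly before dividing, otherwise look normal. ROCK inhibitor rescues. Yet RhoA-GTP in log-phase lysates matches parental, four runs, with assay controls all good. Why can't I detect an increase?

Most likely the increase is confined to cells in late G2 or entering mitosis. They make up only a few percent of a log-phase culture, so even a threefold rise in 3% of cells gives just 1.06-fold overall.

Synchronize both lines with a thymidine block and release, or about 9 µM RO-3306 overnight, keeping asynchronous dishes alongside. Lyse on the dish in G2 (before RO-3306 washout) and again when contraction starts. The lines may enter mitosis at different speeds, so check for comparable enrichment with cyclin B1 and phospho-histone H3. If they synchronize poorly, image a Rho sensor such as dTomato-2xrGBD, which also reveals local changes.

Alternatively, RhoA really is normal, since ROCK inhibition could also rescue increased ROCK activity, weak myosin phosphatase or poor membrane-cortex attachment. I'd first stain for phospho-MLC and compare late G2 and prophase cells. A rise confined to those stages supports dilution, while normal staining points toward attachment, so check phospho-ERM next.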